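A biochemist would naturally assume that a protein showing no heme-binding peak within an hour doesn't bind heme. Yet a TANGO2-family protein can take several hours to develop that absorbance signal with oxidised heme, possibly because it prefers the reduced form.

A cell biologist might similarly abandon a morpholino, a molecule that redirects RNA splicing, after two disappointing days. In mature cultured retina, however, its effect can grow for weeks, perhaps because it penetrates slowly and then persists.

Both investigators stop before a real response has become visible.

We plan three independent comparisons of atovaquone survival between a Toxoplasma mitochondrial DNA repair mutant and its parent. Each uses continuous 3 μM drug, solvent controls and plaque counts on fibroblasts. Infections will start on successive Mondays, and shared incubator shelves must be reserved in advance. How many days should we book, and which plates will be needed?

The booking fixes the endpoint, so match the parts first.

| Part | Heme | Retina | Parasites |
|---|---|---|---|
| Slow process | Binding | Splicing change | Growth in drug |
| Premature reading | One hour | Two days | One week |
| False verdict | Cannot bind | Does not work | Did not survive |

Weekly turnover could give three consistent underestimates of survival.

The mutant can be alive under atovaquone without forming plaques by days 5–7, so reserve two weeks per run, with room for overlap. Add drug after 4–5 hours of invasion and leave it on. Each run needs separate solvent plates to fix at days 5–7, spare treated plates to inspect for healthy vacuoles, and undisturbed treated plates for scoring. Fix those last plates for both strains at about day 12, using the first run's spares to confirm the date.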